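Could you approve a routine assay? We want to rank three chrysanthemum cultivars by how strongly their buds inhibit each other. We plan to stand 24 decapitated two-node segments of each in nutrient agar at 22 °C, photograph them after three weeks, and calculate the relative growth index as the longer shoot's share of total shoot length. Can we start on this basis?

Your ranking rests on one look at a quantity that accumulates and may level off. Whenever a front-runner reaches a ceiling, waiting lets the straggler draw even. Immunologists meet this when comparing T cell receptors: a strong and a weak one can induce clearly different amounts of an activation marker at four hours, but the same amount by morning.

Your front-runner is the dominant shoot. In certain Arabidopsis genotypes it often stops elongating, and the inhibited bud then grows out. Imagine shoots of 40 and 4 mm, scoring 0.91, that finish at 40 and 36 mm, scoring 0.53. A strongly competitive cultivar could come last in your ranking. I don't know whether chrysanthemum behaves this way, so build in the check.

You can read two substantial shoots as weak inhibition only after showing that they elongated at the same time. Take your photographs daily, with a scale, and plot both lengths against time for every segment. Use those curves to set a growth rate that defines an active bud, since the Arabidopsis value of about 2.5 mm/day may not transfer. Then count segments whose second bud starts only as the first slows. If there are none, rank by the final index. Otherwise, compare the cultivars by their frequencies of simultaneous, one-sided and sequential growth.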